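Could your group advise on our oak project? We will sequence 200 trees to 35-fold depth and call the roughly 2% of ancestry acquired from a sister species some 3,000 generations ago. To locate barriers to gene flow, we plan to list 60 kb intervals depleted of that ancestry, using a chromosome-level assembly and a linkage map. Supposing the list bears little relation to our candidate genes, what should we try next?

Thin coverage would be most people's first suspect, but 35-fold is ample for genotyping.

Consider whether all your intervals are equally able to show what they contain. If local circumstances hold a reading down, the shortfall is easily blamed on biology. Lung cells lying under deeper surface fluid can seem slow at passing nanoparticles, possibly only because the particles are diluted and have farther to travel.

In your trees, frequent recombination may be the handicap, since it chops foreign DNA into short pieces that callers can overlook. Your list may fill with such intervals, while real barriers in quieter regions rank too low.

Test the map before revising the candidates. Neanderthal maps, which describe similarly ancient and scarce ancestry, differ substantially between callers at tens to hundreds of kilobases, converging only at several megabases. Depending on caller and threshold, they can also show less ancestry where recombination is high, probably from missed tracts. Whether oaks behave alike needs checking. Add at least two callers, and calculate frequencies with and without posterior thresholds. Use a Haar wavelet decomposition to find the finest scale at which the maps agree well, then examine each against your linkage map. Distrust negative fine-scale trends, and rebuild the list at the supported scale from depletions that every version finds.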